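Whatever a bottle does is credited to the name on its label, although its contents vary with the source. Some powders sold as fucoidan, a seaweed polysaccharide, contain none that can be detected. They can still give a believable molecular weight and carbohydrate infrared bands, so another substance's properties get recorded as fucoidan's.

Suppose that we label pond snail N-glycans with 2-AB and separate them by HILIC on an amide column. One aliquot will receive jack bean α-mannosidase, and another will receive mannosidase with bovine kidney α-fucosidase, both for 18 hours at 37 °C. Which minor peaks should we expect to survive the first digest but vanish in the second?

Here too, a preparation is trusted to act only as its name implies, though anything purified alongside it will also act. Unlike the false fucoidan, this product contains the named ingredient, so confirming its identity won't help. It can also carry up to about 0.2% β-N-acetylglucosaminidase. Overnight, that is probably enough to remove the terminal GlcNAc that shields a mannose arm from mannosidase. We should therefore suspect that minor GlcNAc-capped snail glycans will vanish even without fucose, inflating the fucosylation estimate.

Loss in the combined digest alone does not establish fucose. Digest a separate aliquot with glucosaminidase, beside an undigested control. A mannosidase-resistant peak that shifts has terminal GlcNAc, though it might carry fucose too. Then measure its mass, to which fucose contributes 146.06 Da and GlcNAc 203.08 Da, and call it fucosylated only if the composition agrees.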